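When two processes can deliver the same result, losing either may change little, and an experimenter can mistake a replaceable component for an uninvolved one.

In nematodes, switching off a single neuron type can spare odour learning, whereas switching off a group containing it nearly abolishes learning. Tested alone, that neuron looks dispensable. Its partners probably stand in for it, although unequal silencing has not been excluded.

The same animals push embryos out of a contractile pouch. Some defects in this action may escape notice until the worm is immobilized, possibly because locomotion assists emptying. In each example, the role emerges when a likely helper is also taken away.

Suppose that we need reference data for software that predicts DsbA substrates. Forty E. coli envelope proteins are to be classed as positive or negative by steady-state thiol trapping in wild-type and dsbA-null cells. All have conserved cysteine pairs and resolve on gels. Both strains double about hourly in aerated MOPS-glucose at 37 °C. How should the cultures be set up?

Each classification rests on whether a product persists after one source is removed, so a second source will create false negatives. DsbA occupies the position of the single neuron, and the disulfide that of learning. The helper's identity has to come from knowledge of E. coli: with plentiful oxygen, some substrates oxidize without DsbA, probably through air. Even perfectly matched flasks could teach the software to reject true substrates.

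Oxygen must therefore be limited for both strains. Inoculate thinly into 15 mL screw-cap tubes, fill completely and seal, and grow an aerobic pair in parallel. Harvest by OD600 0.4 directly into ice-cold trichloroacetic acid, 10% final. For each protein, divide wild-type label per unit protein by the mutant value within each condition. Mark reproducible ratios of 1.5 or more as candidate positives, recording the oxygen condition beside each.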